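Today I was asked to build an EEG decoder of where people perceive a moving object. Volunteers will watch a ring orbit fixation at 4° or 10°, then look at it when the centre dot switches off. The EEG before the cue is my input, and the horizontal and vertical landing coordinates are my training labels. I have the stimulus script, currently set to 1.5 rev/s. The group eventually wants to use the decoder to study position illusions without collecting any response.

The decoder will inherit whatever is wrong with its labels, so I need to settle those first. Attention can follow 1.5 rev/s, but saccades fall short at much lower rates.

I can estimate the damage from gain ≈ 0.39 + 0.56 exp(−0.010v), with gain being amplitude over radius and v = 2πRf. The outer ring moves at about 94°/s, which predicts a gain near 0.6. I'd be labelling a 10° target as roughly 6°. That shortfall probably arises in saccade programming, yet later we could mistake it for perceived shrinkage. Cross-validation wouldn't warn me, because the held-out labels would share the bias.

My first decision is how much shortening I can accept. There's no sharp boundary, and I'll settle for g = 0.85. Inverting the curve, −100 ln[(g − 0.39)/0.56] comes to about 20°/s. Dividing by 2πR allows 0.8 rev/s on the inner orbit and 0.32 on the outer. I want matching rates for the EEG, so I'll propose 0.3 for both.

The constants are only a first guess, and linear speed may not explain everything. Before recording EEG, I'll pilot still targets and speeds either side of each ceiling. I'll blank the ring at saccade onset to limit adaptation, and leave out any acceptance window that would discard short movements. Then I'll refit with random effects for volunteers, see whether adding radius helps, and adjust the rate.

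For each person, I'll inspect gain and fit peak velocity = a√amplitude on the still trials. Moving-target saccades below that curve would be another sign of degraded responses.

I'll also split the labels into direction and amplitude, and avoid treating the remaining undershoot as perception. Borrowing the approximate 80 ms lag expected at 12°, direction should trail by around 9° of rotation. Its standard deviation, √[6.5² + (360f × 0.087)²], should be near 11°.

If the group needs 1.5 rev/s, stepping the motion won't rescue the labels. I'd collect perceptual reports during steady fixation instead.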